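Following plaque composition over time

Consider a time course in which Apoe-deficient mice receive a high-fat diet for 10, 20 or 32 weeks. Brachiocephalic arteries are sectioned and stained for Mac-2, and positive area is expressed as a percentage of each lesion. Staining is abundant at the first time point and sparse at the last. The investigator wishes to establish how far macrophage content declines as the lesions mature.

These data alone cannot establish a decline. Mac-2 (galectin-3) may label most macrophages in young plaques but only a minority in advanced ones, so the signal can fade while the cells remain. Total content should be measured with CD68 at every stage. In three to five sections per animal, co-stained for both markers and nuclei, count throughout the plaque and divide the double-positive cells by all CD68-positive cells. Plot the two results separately: CD68 tracks abundance, whereas the fraction tracks phenotype. Without further staining, label the curve "Mac-2-positive area" and leave total content undetermined.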